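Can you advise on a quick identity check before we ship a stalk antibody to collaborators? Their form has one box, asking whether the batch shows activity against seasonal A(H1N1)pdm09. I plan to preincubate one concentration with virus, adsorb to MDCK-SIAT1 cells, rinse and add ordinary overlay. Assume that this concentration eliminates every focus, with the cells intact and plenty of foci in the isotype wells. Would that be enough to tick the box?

Yes, that would be enough. The time to worry about rinsing is when you need a potency value, or when weak inhibition might be mistaken for none. With certain influenza A viruses on these cells, a stalk antibody can need roughly 3 to 17 times the concentration to halve multicellular focus counts if it is left out of the overlay. Potency assays should therefore keep it present.

Your form asks only for activity, and your assumed outcome is complete inhibition under the less sensitive schedule. Greater sensitivity cannot change that answer.

Run the batch, the isotype control and untreated virus in replicate wells on one plate. Preincubate for an hour at room temperature, adsorb for an hour at 37°C, rinse and add your ordinary overlay. After 16 to 20 hours, fix and stain for nucleoprotein. Confirm that the controls contain foci and that the treated monolayers are intact. With the outcome you describe, note the concentration and exposure schedule, tick the box and ship the batch.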